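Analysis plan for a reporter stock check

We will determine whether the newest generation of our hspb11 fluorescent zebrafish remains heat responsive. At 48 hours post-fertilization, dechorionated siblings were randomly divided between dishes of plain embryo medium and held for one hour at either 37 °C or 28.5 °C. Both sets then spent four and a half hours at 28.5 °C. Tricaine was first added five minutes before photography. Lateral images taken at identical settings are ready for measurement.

The standard analysis divides heated by unheated fluorescence, and its weakness is that it gives a false negative when embryos are anesthetized during warming. Mild heat appears to induce this reporter through muscle activity, which tricaine suppresses. Here, the embryos were warmed in plain medium and first met tricaine minutes before photography, when the fluorescent protein had already had hours to accumulate. The problem therefore does not arise, and we will use the ordinary two-group comparison.

1. We will code the filenames so that the person measuring does not know the treatment. Images will be excluded only if the embryo is dead, out of focus or poorly oriented, or if the signal is saturated. Exclusions will be listed by group.

2. We will outline the same trunk region in each embryo, including both muscle and notochord. Subtracting nearby background from the mean intensity will give one value per animal.

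3. We will plot all values by treatment to show the spread among controls and reveal whether a few bright individuals dominate the average.

4. We will calculate fold induction as the mean of the 37 °C group divided by the mean of the 28.5 °C group. Resampling embryos within each group will provide a 95% bootstrap confidence interval.

5. We will call the stock responsive if the whole interval lies above one. A narrow interval around one will be taken at face value as little or no response under this regimen, and will prompt a check of the stock and the heating equipment. A wide interval that includes one will be reported as inconclusive.

6. We will report the ratio, its interval and the embryo counts, together with the timing of anesthesia. The conclusion will apply to these siblings at this age, temperature and readout time, and will make no claim about muscle damage or mechanism.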